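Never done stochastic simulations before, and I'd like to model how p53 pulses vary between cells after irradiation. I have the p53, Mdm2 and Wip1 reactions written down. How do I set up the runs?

Use the Gillespie algorithm, through COPASI or GillesPy2.

1. Run the model deterministically first, checking for pulses roughly every 5.5 hours. Represent any explicit delays as chains of intermediate steps.
2. Convert concentrations and rate constants to molecule numbers. Include mRNAs and promoter switching, which supply most intrinsic noise.
3. Give each cell its own production rates (try lognormal, with 20% variation) and a Poisson number of double-strand breaks, averaging about 35 per Gy.
4. Equilibrate without damage, then irradiate and simulate 48 hours with repair, saving every 10 minutes.
5. Debug with ten cells, then run 1,000 with separate, recorded seeds.
6. Compare pulse amplitudes, intervals and counts. Amplitude should vary more than timing.

If abundant proteins make the runs slow, switch to tau-leaping.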